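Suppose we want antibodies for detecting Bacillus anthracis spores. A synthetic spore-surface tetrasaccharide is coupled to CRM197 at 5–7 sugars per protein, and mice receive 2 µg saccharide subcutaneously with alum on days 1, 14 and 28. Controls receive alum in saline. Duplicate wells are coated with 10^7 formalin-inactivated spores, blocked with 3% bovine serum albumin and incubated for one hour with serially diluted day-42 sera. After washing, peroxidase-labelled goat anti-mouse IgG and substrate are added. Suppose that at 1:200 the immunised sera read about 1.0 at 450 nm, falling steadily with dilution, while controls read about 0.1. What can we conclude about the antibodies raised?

Let me first check that the amounts allow a meaningful reading. A spore covers roughly one square micrometre, so 10^7 of them approach a monolayer on a well floor of about 0.3 square centimetres, and even partial retention leaves plenty of antigen. If the serum holds roughly 10 to 100 µg/mL of specific IgG, then 100 µL at 1:200 supplies about 5 to 50 ng, or some thousands to tens of thousands of molecules per spore added. That is ample for peroxidase detection within an hour. The steady fall with dilution shows that you are not sitting on a saturated plateau.

Could spores simply be soaking up IgG nonspecifically? The control sera also supply micrograms per millilitre of total IgG at that dilution, yet read only 0.1. Immunisation might raise total IgG somewhat, perhaps up to twofold, but that is far short of explaining a tenfold signal.

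The controls did not receive CRM197, so antibodies to the carrier or linker also deserve a thought, as they will be plentiful. They would need something to bind in the well, however. Neither CRM197 nor the linker is on the plate, the albumin is unconjugated, and there is no particular reason for spores to mimic either. Strong accidental cross-reaction is much less likely than binding to the sugar that the antigen was made to copy, which should largely survive formalin because that reacts mainly with amino groups on proteins.

You can conclude that the conjugate raised IgG that binds formalin-inactivated B. anthracis spores, most likely through the native surface tetrasaccharide. These are promising antibodies for detection. Competition with free tetrasaccharide would confirm the epitope, while discrimination from relatives such as B. cereus and B. thuringiensis, and the detection limit, remain to be measured as you develop the assay.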